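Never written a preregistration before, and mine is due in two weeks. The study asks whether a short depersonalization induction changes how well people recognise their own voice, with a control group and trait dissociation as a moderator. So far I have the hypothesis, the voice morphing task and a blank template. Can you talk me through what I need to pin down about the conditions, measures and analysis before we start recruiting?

Start by choosing one primary outcome and one test, because the rest of the template follows from them. I would use the morph level at which people answer "me" half the time, estimated from a psychometric curve, if you predict a shifted boundary between self and other. If you predict poorer discrimination, which is closer to "how well", use the curve's slope. State the direction and make the other outcome secondary.

For conditions, specify random allocation, exact instructions, lighting and duration. Ten minutes of dot staring against ten minutes of a light, engaging task, such as silently reading a factual article in the same room and lighting, is reasonable. Avoid relaxation or a nature video as the control, since relaxing or watching passively alone in dim light can produce detachment too and hide your effect. Record screening criteria, stopping rules and debriefing, consistent with your ethics approval.

Run the voice task before and after, perhaps with seven morph levels and twelve trials each, keeping it near five minutes because the induction fades. Fix the recordings, comparison voices and headphone volume. Measure trait dissociation on an earlier day with the DES-II, or the Cambridge Depersonalization Scale if depersonalization is your specific interest. Take brief state depersonalization and anxiety ratings at baseline, after induction and after the task. Score absorption separately, since even reading can raise it.

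For analysis, regress the post-induction outcome on its baseline, condition (coded as -0.5 and 0.5), centred continuous trait score and the condition by trait interaction, with two-sided alpha of .05. About 64 per group gives 80% power for d = 0.5, and baseline adjustment helps. Moderation usually needs several hundred people, so label it exploratory unless you can recruit that many. Set your final sample size and rules for missing data, failed curve fits and inattention. Keep people who report no detachment, since dropping them undermines randomisation, and say that a failed manipulation check would make a null result inconclusive. Reading is not guaranteed to leave depersonalization flat, so include the control group's own change at low, average and high trait levels in that check.

Spend the first week piloting on five to ten people outside the main sample and running your script on simulated data, which exposes forgotten decisions. Use the second for feedback, then register on OSF before recruiting.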